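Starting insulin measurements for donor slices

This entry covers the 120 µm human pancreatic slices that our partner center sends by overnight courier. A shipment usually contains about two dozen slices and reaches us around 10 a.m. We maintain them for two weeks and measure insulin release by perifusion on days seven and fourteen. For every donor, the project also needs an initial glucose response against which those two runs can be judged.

These slices have just been cut and shipped. Cutting temporarily lowers their glucose response, transport probably does likewise, and buffer washes do not appear to reverse it. Testing on delivery would understate the donor's function and exaggerate how well our cultures preserve it.

1. Book the initial run for about 24 hours after arrival. This matters most, and time in transit does not count as recovery.
2. Transfer up to three slices into each 35 mm perfluorocarbon-based dish, coated with collagen and fibronectin, with 1 mL of medium. The base admits oxygen, whereas submerged transwells risk starving the core.
3. Use BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Include 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin, because the tissue can digest itself.
4. Keep dishes humidified at 30 °C in atmospheric oxygen. Replace the medium every 8–12 hours to renew nutrients and remove released enzymes.
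5. The next morning, shake slices in 3 mM glucose Krebs buffer at 37 °C for 60–90 minutes to bring secretion to basal levels.
6. Put three or four slices in each chamber and pass the same warm buffer through at 100 µL/min for 90 minutes to clear accumulated insulin.
7. Collect one-minute fractions through 3 mM glucose, 16.7 mM glucose, low glucose and 30 mM KCl. Confirm a stable baseline and responses to both stimuli. A biphasic shape is not required.
8. Divide each fraction's insulin by mean basal insulin. Compare curve areas within a donor, since donors differ greatly, and review raw values, since leakage depresses the index.

The 24-hour interval has limited support, and recovery from shipping is inferred. When slices can be spared, check it by dividing consecutive ones between delivery-day and next-day runs.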